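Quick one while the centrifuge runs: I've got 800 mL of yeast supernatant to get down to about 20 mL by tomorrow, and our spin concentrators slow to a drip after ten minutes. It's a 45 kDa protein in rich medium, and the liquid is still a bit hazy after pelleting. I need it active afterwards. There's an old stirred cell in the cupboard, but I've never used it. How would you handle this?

I'd clarify it properly and use the stirred cell. The haze is probably clogging your concentrators, and stirring limits buildup on the membrane.

1. Spin at 10,000 to 15,000 g for 20 to 30 minutes at 4 °C, then filter through 0.45 µm PES, with a glass fiber prefilter if available.
2. Rinse a 10 kDa regenerated cellulose membrane and fit it shiny side up. Check the O-ring and test for leaks with water.
3. Run it cold with gentle stirring, using nitrogen at about 2 to 3 bar, within the cell's rating. Vent before opening to refill.
4. Time the first 50 mL to see whether you'll finish, allowing for slowing, and assay the filtrate for leakage. Don't let it foam or run dry unattended.
5. Stop near 15 mL and rinse the membrane with 5 mL of buffer to recover the rest.

Keep the filtrate until you've assayed the concentrate.

If the cell is tiny or incomplete, borrow a tangential flow cassette, or use ammonium sulfate after checking that activity survives in a small sample. Add about 560 g per liter for roughly 80% saturation, stir cold for a few hours, spin at 15,000 g for 30 minutes, then redissolve and dialyze. For a tagged protein, affinity capture also works, though rich medium can strip ordinary nickel resin.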